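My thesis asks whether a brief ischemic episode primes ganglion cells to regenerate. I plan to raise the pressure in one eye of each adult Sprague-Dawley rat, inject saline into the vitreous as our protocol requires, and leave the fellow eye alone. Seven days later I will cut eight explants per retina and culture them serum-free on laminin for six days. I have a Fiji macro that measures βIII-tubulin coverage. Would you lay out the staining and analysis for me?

βIII-tubulin is not confined to axons in these cultures. Retina taken a week after ischemia and injection sends out more glia, and some express tubulin, mainly around the nucleus. Expect dozens of such cells around an injured explant and a handful around an untouched one. Your macro would count them as axons, favoring the very group you expect to grow more. Real axon growth can increase too, and nobody knows how large the glial share is.

I would count axons, as follows. This is a method people use, though the case for it does not rest on a direct comparison with coverage.

1. Add sham eyes that are punctured and injected without raised pressure. Ischemia is a likely trigger for the glia, but the puncture or saline could be responsible, and your untouched eyes cannot separate these.

2. Fix on day six and stain all groups, shams included, for βIII-tubulin, GFAP and nuclei.

3. Image all the way around each explant, and have a labmate rename the files.

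4. Outline the tissue and draw a line 200 µm beyond its edge. Count every tubulin-positive, GFAP-negative fiber that passes it.

5. Where axons travel along glia, trace them one by one. Do not let the macro delete GFAP-positive pixels, as genuine axons would go with them.

6. Report glial outgrowth and double-positive cells apart from the axon counts, and average the explants within each retina.

To justify the macro instead, you would need co-stained explants from several retinas per group, plus single-stain bleed-through controls. Measure coverage with and without glial signal, retaining traceable axons and treating labeled cell bodies and unresolved overlaps as possibly glial. That signal must be negligible in every group, and removing it must leave the group difference unchanged. Unless both conditions hold, answer your priming question by comparing axon counts between ischemic and sham eyes.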